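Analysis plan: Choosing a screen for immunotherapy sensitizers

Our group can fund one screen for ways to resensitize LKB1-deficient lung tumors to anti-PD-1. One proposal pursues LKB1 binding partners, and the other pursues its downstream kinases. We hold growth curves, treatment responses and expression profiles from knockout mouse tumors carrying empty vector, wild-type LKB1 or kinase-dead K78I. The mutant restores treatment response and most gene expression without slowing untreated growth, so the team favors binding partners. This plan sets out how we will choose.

The choice must wait for an inactive allele, because the existing data fit both proposals. K78I is reported to retain roughly 10% of wild-type activity. That can be too little to slow growth yet enough for other functions, so taking its rescue as evidence of scaffolding could send the whole budget after the wrong mechanism.

1. We will generate a line carrying D194A, which lacks the magnesium-binding aspartate. It will be tested alongside vector, wild type and K78I, with LKB1 protein levels matched.

2. We will measure phospho-SIK and phospho-AMPK against the vector background. A dilution series of wild-type lysate in knockout lysate must show detection below 10% of normal before we trust a blank lane.

3. We will score growth, treatment response and transcription individually as (mutant − vector)/(wild type − vector). Transcription scores will use log expression of genes clearly altered by wild type. A score near one can reflect a saturated response and does not imply full enzyme activity.

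4. We will interpret the mutants together. Rescue by K78I without rescue by D194A suggests that a little activity is enough. Failure of both suggests that more is needed. Rescue by both supports kinase independence.

5. Wherever a mutant fails, we will verify its localization and its binding to STRAD and MO25, since structural damage could remove scaffolding too. Rescue of knockout cells by a constitutively active substrate would further support catalysis.

6. We will fund the partner screen if D194A restores anti-PD-1 sensitivity. We will fund the downstream kinase screen if K78I restores it and structurally intact D194A does not.

We expect D194A to resemble the knockout transcriptionally. The evidence is less direct for immunotherapy, and the thresholds are inferred rather than titrated, so the decision will rest on treated D194A tumors as well as their expression profiles.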